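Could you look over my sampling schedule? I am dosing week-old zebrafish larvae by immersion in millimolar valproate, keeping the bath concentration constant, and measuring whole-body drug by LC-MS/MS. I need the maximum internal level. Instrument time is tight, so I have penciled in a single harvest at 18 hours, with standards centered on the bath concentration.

Spread your harvests over 5 and 30 minutes and 1, 3, 8 and 18 hours, and calibrate for tissue levels of 0.1–10% of the bath. Valproate will probably reach just a few percent at one hour, then slip to about a third of that overnight, near its five-minute value. A steady bath cannot hold the larvae's uptake and elimination steady, so your single harvest could badly understate the maximum. Labs differ on this and the peak time is unknown, so let your own curve decide whether there is a plateau.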